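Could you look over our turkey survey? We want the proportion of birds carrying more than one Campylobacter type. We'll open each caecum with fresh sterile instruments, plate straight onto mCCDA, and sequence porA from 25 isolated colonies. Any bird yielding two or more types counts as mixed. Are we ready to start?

Carryover between birds would be most people's worry, but fresh instruments deal with that. Look instead at your entry requirement, that a colony be isolated. A rule admitting only tidy specimens loses variety whenever tidiness differs between kinds. Geneticists who keep only sites read successfully in nearly every genome underestimate diversity, because variable sites fail most often.

Your rejected sites are the merged and spreading growth, so mixed birds could be scored as unmixed. In chickens, dozens of identical picks often miss a co-dominant type on the same plate, and don't even establish dominance. The mechanism is unproven, and in turkeys this is a suspicion.

Pilot several birds first. Deep-sequence porA amplicons from the caecal contents and from a sweep of all growth, taken after picking. Fair picking misses a type of frequency p with probability (1 − p)^25, about 0.0001 at 30%. If types that common escape your picks, classify the birds by direct sequencing.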